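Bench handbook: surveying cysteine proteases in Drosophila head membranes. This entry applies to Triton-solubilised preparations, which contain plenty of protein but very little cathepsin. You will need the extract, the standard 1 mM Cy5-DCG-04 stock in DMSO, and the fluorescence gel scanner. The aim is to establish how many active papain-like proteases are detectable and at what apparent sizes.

1. Mix 1 µl stock, 8 µl water and 1 µl 100 mM NaOH. This converts the probe's ethyl ester to the free acid. Without conversion, most bands can be nonspecific.
2. Leave it in darkness for just one hour, since prolonged base damages it.
3. Use it immediately at 1:100 for an hour in extract at pH 5.5 with DTT, which keeps the proteases active.
4. Count only bands blocked by E-64 pretreatment, because some background may remain.
5. Compare against unconverted probe initially, because the evidence for improvement is only qualitative.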